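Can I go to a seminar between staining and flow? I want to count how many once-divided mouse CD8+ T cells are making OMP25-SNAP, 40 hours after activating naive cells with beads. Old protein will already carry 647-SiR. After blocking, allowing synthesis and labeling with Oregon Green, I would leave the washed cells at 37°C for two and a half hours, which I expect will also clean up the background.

Run them first. Essentially all live, once-divided cells will label, but during that wait autophagy will strip the green signal from those low in 647-SiR, and you would miscount them as making nothing.

Acquire right after washing, checking that your sample is clearly brighter than tag-negative and freshly blocked controls. To see turnover too, rewarm aliquots with and without 20 nM bafilomycin A, and compare the fraction of background-subtracted signal remaining at 30 and 60 minutes. Take your count of synthesizing cells from the immediate reading.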